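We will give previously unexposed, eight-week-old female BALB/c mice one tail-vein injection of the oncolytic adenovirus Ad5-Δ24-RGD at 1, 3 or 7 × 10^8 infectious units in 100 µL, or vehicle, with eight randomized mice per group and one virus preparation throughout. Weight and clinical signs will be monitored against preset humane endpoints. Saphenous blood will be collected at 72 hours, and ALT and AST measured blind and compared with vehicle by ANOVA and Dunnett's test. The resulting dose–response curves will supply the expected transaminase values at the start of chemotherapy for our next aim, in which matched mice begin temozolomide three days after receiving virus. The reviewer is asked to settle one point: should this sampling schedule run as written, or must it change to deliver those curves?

A single sample at 72 hours could miss the peak of liver injury. Intravenous adenovirus is taken up rapidly by the liver, and transaminases can reflect early innate inflammation, subsequent viral gene expression and later T cell responses, although results on this time course differ between labs. That would matter if the curves were meant to describe maximum toxicity or recovery. Their stated purpose, however, is to supply values at the start of temozolomide, three days after virus. Whether the enzymes are rising or falling then, 72 hours is the required measurement.

The curves could still mislead if these animals did not represent those entering chemotherapy. The later mice are matched, though, and will have received no temozolomide before that moment, so a drug interaction cannot alter their starting values. Previously unexposed animals remove the concern about existing immunity, and one preparation keeps the ratio of particles to infectious units constant across doses. Poor replication of human adenovirus in mice limits extrapolation to patients, but not to matched mice.

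A baseline bleed would add little, since randomized vehicle controls already provide the reference, and earlier bleeds would introduce handling and blood loss that the next cohort may not share. Hemolysis or muscle injury during saphenous collection can raise AST, but controls undergo the same procedure and the more liver-specific ALT is measured alongside it. Losses to humane endpoints could bias the highest dose group, yet nothing stated suggests they are likely, and a dose that mice could not tolerate for three days would be unsuitable for the next aim anyway. A flat response at the lower doses would likewise be a usable result. Dunnett's test suits the comparisons with vehicle, while the group means and their spread supply the expected values regardless of significance.

The sampling schedule should run as written. Confidence is high, because it measures the required quantity, in comparable animals, at the very time chemotherapy will begin.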